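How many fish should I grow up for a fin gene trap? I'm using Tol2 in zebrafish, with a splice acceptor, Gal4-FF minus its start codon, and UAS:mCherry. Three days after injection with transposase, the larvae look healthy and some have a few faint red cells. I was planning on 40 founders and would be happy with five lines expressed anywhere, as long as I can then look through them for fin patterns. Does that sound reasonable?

Most people would just raise more founders, but that may still give you nothing. Gal4-FF is probably too weak when made only as a fusion at endogenous levels. Switch to Gal4-VP16, whose feared toxicity hasn't been apparent in these traps.

This has only been established for one backbone, so compare yours first. Inject both plasmids at about 25 pg, plus or minus 25 pg of transposase mRNA, and use identical imaging at three days. The minus groups should be dark. Abandon FF if it's dimmer, and grow the brightest 20–30% of the VP16 larvae.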